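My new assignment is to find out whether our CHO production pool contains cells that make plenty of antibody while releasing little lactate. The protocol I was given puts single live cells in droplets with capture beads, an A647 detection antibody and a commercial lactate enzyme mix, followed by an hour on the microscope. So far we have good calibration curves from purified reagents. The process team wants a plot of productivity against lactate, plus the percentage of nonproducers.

Those curves cannot tell me whether the dye survives when cells and enzymes are both present. Mouse B cells with a lactate kit can destroy A647 throughout a droplet, sometimes in half the occupied droplets, apparently through oxidation. The evidence doesn't extend to CHO cells, so I have to check. Otherwise I could label faded producers as nonproducers, or discard them and make the pool look less glycolytic than it is.

The essential comparison is one batch of live cells, with beads and probe, split between droplets with and without the mix. I'll include our most active culture condition. Empty neighbors will show what illumination alone does.

I also need two supporting runs. Complete mix with added lactate and no cells will tell me whether the reaction itself damages the dye. Cells with complete mix and about 10 mM N-acetylcysteine, present for 30 minutes beforehand and inside the droplets, will test for oxidation. I won't take productivity or lactate values from that run, since the scavenger could disturb both.

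I'll collect frames every ten minutes for the whole hour. The bead-to-droplet ratio could look normal while everything dims, so I'll extract whole-droplet intensity, I, and calculate this first:

Loss (%) = 100 × (first I − lowest subsequent I) / first I.

My cutoff will be the median plus three standard deviations for occupied droplets lacking the mix. I'll inspect everything above it for bad tracking or stitching, and see whether the scavenger brings the flagged share down to control levels.

The team gets that share for each condition, with those cells labeled "IgG unmeasurable" and never counted as nonproducers. To gauge selection bias, I'll compare producer frequency and rates among unflagged cells with the parallel run without mix. If fading is widespread, that run supplies the nonproducer percentage, and the plot carries a warning that it shows a selected subset. Any substitute dye goes through the same test.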